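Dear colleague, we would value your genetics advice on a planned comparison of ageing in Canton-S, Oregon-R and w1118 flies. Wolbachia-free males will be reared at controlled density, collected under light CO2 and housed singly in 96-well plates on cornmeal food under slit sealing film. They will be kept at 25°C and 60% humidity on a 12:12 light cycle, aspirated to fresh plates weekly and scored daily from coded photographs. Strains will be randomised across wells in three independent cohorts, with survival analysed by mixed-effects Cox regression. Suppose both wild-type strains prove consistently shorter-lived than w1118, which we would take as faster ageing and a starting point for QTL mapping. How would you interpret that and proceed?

A survival difference indicates faster ageing only if the deaths mainly reflect age. Several alternatives are already well controlled. Wolbachia and larval crowding have been dealt with, randomisation spreads plate-edge effects across strains, and brief CO2 exposure is unlikely to explain a large, lasting difference. Photographs could mistake a resting fly for a dead one, but subsequent images should correct that.

The housing is more troubling. Each well holds very little food, which sits beneath slit film for a week at 25°C. Even at 60% humidity, it may dry and shrink from the walls, restricting water and creating crevices that trap flies. If it stays wet, a confined fly has many opportunities to become stuck. These hazards need not affect strains equally. Loss of white alters vision and biogenic amines, and can change activity and responses to confinement. More active or less desiccation-tolerant flies could die sooner in wells while ageing no faster.

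That both red-eyed strains fare worse fits this explanation as well as it fits a true longevity advantage in the w1118 background. Independent cohorts would reproduce either effect, and Cox regression cannot identify the cause of death. Mapping could then yield real loci for tolerance of the plates, perhaps including white itself, that would be mistaken for ageing loci.

The result should therefore be read as shorter survival in this housing, with a substantial but unproven risk that ageing is not responsible. One check is warranted before mapping: compare the three strains in conventional vials, still housed singly, with fresh food every two or three days and a plate cohort running alongside. If the ranking and a similar proportional gap persist, mapping can proceed with reasonable confidence. If the gap collapses or reverses, the plate phenotype should not be mapped as ageing.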